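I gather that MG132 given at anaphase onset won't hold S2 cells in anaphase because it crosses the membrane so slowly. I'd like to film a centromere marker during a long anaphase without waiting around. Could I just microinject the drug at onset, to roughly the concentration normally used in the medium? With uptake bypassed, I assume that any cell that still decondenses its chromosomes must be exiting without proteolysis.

Outcome in S2 cells depends on lead time: at 25°C, 20 µM MG132 at onset allows exit, whereas cells entering anaphase 30–60 minutes after dosing arrest for hours. Inhibition probably builds slowly, but uptake is only one candidate. The dose might instead be weak and need long exposure, so exit after injection wouldn't establish your conclusion.

Try early dosing first. Mark many metaphase cells, add 20 µM, and film alongside a vehicle dish. Plot outcome against lead time, accept losses to metaphase arrest, and keep the cells entering anaphase at 30–60 minutes.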